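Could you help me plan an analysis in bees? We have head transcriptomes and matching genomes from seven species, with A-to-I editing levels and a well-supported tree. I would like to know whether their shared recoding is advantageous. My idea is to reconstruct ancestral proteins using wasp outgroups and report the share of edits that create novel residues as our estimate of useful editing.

That figure would write off restorative edits that may be useful and credit novel ones where G might be better. Past tolerance of G does not reveal today's preference. I would use all your sites.

First, choose an ancestor and a target descendant. Without consulting the target, filter alignments and require editing in two other bees, at least one from that ancestor's clade. Average their levels.

Next, tally recoding and synonymous sites above 10% (N, S) and below 5% (Nw, Sw). No more than NA = S × Nw/Sw strong sites prefer A, provided weak sites prefer A and heavier unwanted editing is purged at least as well.

Then obtain background nonsynonymous and synonymous A-to-G rates, RN and RS, using matching filters. Valueless editing predicts at least NA × RN + (N − NA) × RS replacements. Simulate that total with sampling error and take the fraction at or below your count as P.

Bees may offer too few sites for adequate power. The finding is unestablished outside coleoids and disputed within them, so change your species panel and ancestral calling rule one at a time.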